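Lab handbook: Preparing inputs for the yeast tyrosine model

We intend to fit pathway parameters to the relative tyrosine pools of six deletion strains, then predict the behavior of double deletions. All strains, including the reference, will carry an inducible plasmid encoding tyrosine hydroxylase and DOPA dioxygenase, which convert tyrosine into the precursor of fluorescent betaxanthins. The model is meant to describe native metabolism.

A sensor that consumes its target can change which strain has more of it. This happens with a bacterial heme sensor and is conceivable for tyrosine.

1. Grow each mutant and the reference with empty vector, beside matched induced and uninduced sensor cultures, in about four replicates. Promoter leak means uninduced cells can still divert tyrosine.
2. Measure tyrosine per biomass by LC-MS throughout. Confirming only sensor cultures would leave a reversal hidden.
3. Calculate mutant-to-reference ratios in each condition, because a wrong direction would corrupt the parameters. Fit the model to the empty-vector ratios.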